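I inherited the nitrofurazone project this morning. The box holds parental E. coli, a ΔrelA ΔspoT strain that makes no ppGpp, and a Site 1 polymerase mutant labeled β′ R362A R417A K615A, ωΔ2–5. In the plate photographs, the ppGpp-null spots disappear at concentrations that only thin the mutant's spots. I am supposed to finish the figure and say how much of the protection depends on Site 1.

The natural first move is to add replicates, measure how far the mutant falls toward the null, and call that Site 1's share. But that assumes the site is dead. This allele came from low-resolution structures and chiefly strips away phosphate contacts. The hydrogen bonds to guanine remain, so I could end up with a very reproducible underestimate. I don't know that it still binds ppGpp, but I can test that.

What I need most is β′ K615A I619A D622A Q623A with normal ω, which takes out guanine packing, base recognition and a backbone contact.

I'll purify elongation complexes for wild type and both mutants, titrate them against 0.1 µM radiolabeled ppGpp, and spot onto nitrocellulose. I'll fit fraction bound = Bmax × C/(Kd + C), with C as complex concentration, watching for precipitation above 12.5 µM.

Once loss of binding is confirmed, I'll redo the plates, expecting the pocket mutant to fall near the null. I'll also check that the new allele doesn't further sensitize the null, since it alters pausing by itself.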